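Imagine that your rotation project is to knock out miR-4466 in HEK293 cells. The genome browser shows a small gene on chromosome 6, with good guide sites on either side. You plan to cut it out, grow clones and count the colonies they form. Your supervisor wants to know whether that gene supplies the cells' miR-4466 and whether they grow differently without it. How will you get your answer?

A hasty report would say "these cells lack miR-4466" when all it had shown was that they lack a piece of chromosome 6. This microRNA, like miR-1275 on the same chromosome, also matches ribosomal DNA. You carry hundreds of those repeats, and the matching stretches are transcribed in cultured human cells. Your browser may never show you this, because hg38 omits most of them.

Now, don't leap to the opposite conclusion. Those transcripts might be stalled products or fragments on their way to destruction. Take the annotated miR-1275 gene out of MCF-7 cells, and its RT-qPCR signal vanishes. For miR-4466, the source remains open. Laboratories have not all reached the same result, which is why you check your own cells.

Start by searching a complete assembly, such as hs1, with the mature sequence. Realign raw reads to ribosomal DNA and the annotated locus, switching off rRNA filters and keeping multimapping reads. If you have nascent RNA data, look for transcript ends that coincide with the microRNA. Remember that a read distinguishes loci only if it runs beyond the sequence they share. This search hasn't been compared with other approaches, and what it gives you is candidates.

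Then comes the step that matters most. Get at least two clones, confirm by sequencing that every copy of the annotated gene is gone, and measure mature miR-4466 by RT-qPCR alongside the parental cells. Add a spike-in to track recovery, and run a blank containing no target. Your parental signal must clearly beat that blank, or you cannot see a loss.

If much of the signal stays, your clones cannot be called null. RT-qPCR can detect longer fragments, so sequence the small RNAs, keeping reads as short as 16 nucleotides, and test the other candidates before naming a source. If the signal falls to the blank, take the annotated gene as the main source in your cells, and go and count colonies.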